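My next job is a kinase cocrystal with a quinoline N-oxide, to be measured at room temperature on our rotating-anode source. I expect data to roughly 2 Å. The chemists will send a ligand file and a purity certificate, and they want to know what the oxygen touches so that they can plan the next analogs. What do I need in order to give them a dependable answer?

Electron density records what occupies the crystal during measurement, whereas a certificate only tells me what went into the drop. Those can differ. In cryocooled synchrotron crystals of a bacterial IMP dehydrogenase, a quinoline N-oxide can appear with its oxygen on a ring carbon. My protein and instrument are different, so I take that as a reason to look. A weaker beam doesn't excuse me, since X-rays are only one possible cause and the change might precede collection.

If I simply fitted their file, I could put the very atom they care about some 2.5 Å out of place and still get respectable geometry.

So I'll leave the pocket empty, waters included, and calculate a difference map. Should our software have inserted the ligand already, I'll make a simulated-annealing omit map. I'll set the ring's orientation from its shape and substituents, and exclude the flipped fit. Then I'll see where the oxygen sits. Beside nitrogen, it means I keep the N-oxide. At 1.2–1.4 Å from an adjacent carbon, it indicates migration. If I see no oxygen, I can conclude neither.

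Any credible sign of migration calls for two matched refinements, one restraining N–O near 1.30 Å and the other restraining the quinolone C=O near 1.24 Å. R-free won't separate them, so I'll compare nearby residual peaks, the oxygen's B-factor and its hydrogen-bond partners.

A moved oxygen's contacts can't explain the N-oxide's potency, so the chemists would still need the intact complex. I'd then run washed, unirradiated crystals against fresh stock by HPLC, because the isomers weigh the same. Isomer in those crystals would show that it forms without X-rays. N-oxide alone would point toward the beam, and I'd try a lower dose first.

An undecidable map gets the supplied compound and an explicit caveat. Otherwise I'll deposit what the omit density shows, and my report will name both what we added and what I built.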